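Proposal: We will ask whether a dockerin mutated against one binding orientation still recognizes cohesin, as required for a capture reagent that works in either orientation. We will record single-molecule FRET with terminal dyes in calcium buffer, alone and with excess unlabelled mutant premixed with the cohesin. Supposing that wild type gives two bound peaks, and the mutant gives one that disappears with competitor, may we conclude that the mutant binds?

Review: Two peaks becoming one invites caution, because a reporter can tilt the balance between competing arrangements. A terminal dye on dockerin may weaken one orientation until a minor mutational defect looks total, even though most undyed mutant still binds that way. A claim of single-orientation binding would require an independent assay of the mutant with and without dye.

That bias may well operate here, but it matters only if the conclusion depends on the proportions. Either orientation serves this reagent, and competition would show that the mutant occupies cohesin without a dye of its own. Restoring a hidden orientation couldn't turn that yes into a no. Run the experiment as proposed and, given that outcome, report that the mutant retains cohesin binding.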